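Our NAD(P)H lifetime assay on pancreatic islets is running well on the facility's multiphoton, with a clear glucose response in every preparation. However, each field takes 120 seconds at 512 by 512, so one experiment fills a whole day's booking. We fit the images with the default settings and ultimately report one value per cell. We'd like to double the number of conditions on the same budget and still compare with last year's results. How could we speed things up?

Collect for less time and fit one pooled decay per cell. Pixel fitting needs thousands of photons at every location, but you only report one value per cell, so you are probably collecting far more than you need. I'd try 30 to 40 seconds at 256 by 256, keeping the same field of view, laser power, wavelength and filters. Fewer pixels alone won't bring in photons any faster, so the saving comes from pooling.

Draw cell masks on the intensity image, sum the decays within each, and fit your usual model, aiming for roughly 50,000 photons or more in the dimmer cells. Treat nuclei as you did before. If your software makes this awkward, increase the spatial binning until counts per decay match your current ones. That stays closer to last year's method, although it blends neighbouring cells at their borders.

Pooled fits can give longer lifetimes than averaged pixel fits even when both fit well, possibly because sparse pixel decays undersample the slow tail. That could pass for more bound NAD(P)H, so reanalyse last year's raw files with the new method. The offset depends on photon counts and fitting method and may be negligible in your islets, so measure it by comparing old and new values for the same cells. If those files contain individual frames or photon time tags, you can also test the first 20, 30, 40 and 60 seconds without booking anything. Choose the shortest duration that preserves the glucose response without shifting the mean or appreciably widening the scatter between cells. For comparing individual cells, add phasor coordinates, since separate fit components can stay noisy after pooling.

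Then confirm the shorter protocol on two or three preparations, imaging the same fields both ways at low and high glucose and alternating the order. Any disagreement should be small beside the smallest effect you care about. These paired measurements also provide your link to last year if only the processed values survive. Keep both glucose controls in every future experiment, and resist raising the power, since photodamage climbs steeply and can itself alter NAD(P)H.

Finally, time the rest of the day, because faster scans only double throughput if scanning dominates the booking. A multiwell chamber, saved stage positions and staggered incubations off the microscope let one condition equilibrate while you image another, with the same time in glucose for each.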